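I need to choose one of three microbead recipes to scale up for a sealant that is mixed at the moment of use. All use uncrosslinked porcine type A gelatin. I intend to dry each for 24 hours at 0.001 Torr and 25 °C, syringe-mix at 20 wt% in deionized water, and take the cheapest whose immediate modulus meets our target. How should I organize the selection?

Replace the vacuum step first, or you could reject a cheap recipe that works. High vacuum makes these beads several times slower to wet, even without warming, so their gelation lags behind your measurement.

Dry all three as thin layers in ventilated air for 24 hours at 25 °C and about 25% relative humidity, then seal them directly. Compare them with matched bead size, cycle count and air removal.

Vacuum-dried beads match air-dried ones reasonably well once both have soaked for an hour, but your users cannot wait. Select on the air-dried results, and specify air drying for production.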